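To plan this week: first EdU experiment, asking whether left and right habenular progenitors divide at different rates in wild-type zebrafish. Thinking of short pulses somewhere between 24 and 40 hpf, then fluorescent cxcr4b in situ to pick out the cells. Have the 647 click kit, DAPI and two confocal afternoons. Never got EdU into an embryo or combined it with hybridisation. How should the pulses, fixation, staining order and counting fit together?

I'll start with pulses at 32, 36 and 40 hpf, favouring 36, when habenular cxcr4b is robust. Around 28 hpf the paired patches are mainly pineal projection neurons, with at most a few habenular cells on the left. Dechorionated embryos get 500 µM EdU in 10% DMSO for 30 minutes on ice, a rinse, 20 minutes at 28.5°C, then 4% PFA overnight at 4°C and methanol.

First I'll click a few to check retinal labelling, trying 2 mM if it's weak. The rest get in situ with tyramide detection, then click, then DAPI, keeping copper away from the RNA until after detection.

Afternoon one is for checking combined staining against no-EdU and no-probe controls, and afternoon two for ten embryos at the best stage, dorsally mounted, in 1 µm steps. I'll record orientation, outline and exclude the pineal using DAPI, count blind, and compare the EdU-positive fraction of habenular cxcr4b cells between sides within each embryo. That measures S-phase fraction rather than rate, and cxcr4b also marks newborn neurons, so I'll count the adjacent ventricular zone too.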